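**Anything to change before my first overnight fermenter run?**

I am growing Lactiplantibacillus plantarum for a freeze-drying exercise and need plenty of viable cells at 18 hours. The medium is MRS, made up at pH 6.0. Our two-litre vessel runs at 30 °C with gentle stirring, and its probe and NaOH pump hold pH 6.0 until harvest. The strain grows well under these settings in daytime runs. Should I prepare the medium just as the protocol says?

**Best answer:** Yes, follow the protocol. Starting pH deserves a second look in tubes or flasks, where acid builds up unchecked and cells can die in it before morning. There you would try starts well above the growth optimum and pick whichever leaves the most colony-forming cells at collection time. Your pump, however, neutralizes acid as it appears, so the pH never falls. An alkaline start would supply a reserve you don't need and could slow early growth. Begin at 6.0, fill the base reservoir, and count your harvest as normal.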